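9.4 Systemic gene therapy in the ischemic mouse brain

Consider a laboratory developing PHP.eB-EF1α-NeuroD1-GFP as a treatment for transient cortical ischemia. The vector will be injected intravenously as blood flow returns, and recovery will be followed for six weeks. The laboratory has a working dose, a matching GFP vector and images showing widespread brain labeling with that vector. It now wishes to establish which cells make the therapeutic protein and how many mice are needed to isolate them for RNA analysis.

Expression must be mapped with the therapeutic construct in the injured brain. PHP.eB enters through endothelium, which both injury and cargo can alter. After stroke, roughly half the cells labeled by GFP alone may be endothelial, whereas NeuroD1-GFP labels mostly neurons. A reporter pilot can thus overstate the therapy's endothelial share by tens of times.

1. Give injured mice the exact therapeutic vector at the intended dose, route and time. This choice matters most. Add injured and healthy reporter groups. If the cargo might change cell identity, retain it and trace lineage independently.
2. Sample near days 3 and 7 and at six weeks, since endothelial and astrocytic expression may fade early.
3. Stain for GFP and NeuroD1 with CD31 for endothelium, NeuN for neurons, GFAP for astrocytes, Iba1 for microglia and macrophages, and Olig2 for the oligodendrocyte lineage. Include the capsid receptor Ly6A, although its link to the shift is only correlational.
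4. Score the core, peri-infarct zone and opposite hemisphere separately. Give densities as well as percentages, because a smaller infarct changes the tissue sampled.
5. Size each vector's sort from its own pilot, confirming recovery by cytometry. Mice per pool = cells required / (GFP-positive cells recovered per mouse × target fraction). For day-7 endothelium with NeuroD1, begin near 0.01, and consider collecting CD31-positive cells without a GFP gate.
6. Assay apparently negative populations for cargo RNA and vector genomes, as nonfluorescent cells may still express and respond to the cargo. Avoid comparing total GFP-positive pools between vectors, which mixes treatment effects with differences in cell composition.

These expectations have a narrow evidence base and should be remeasured for other capsids, promoters or cargoes. Counts alone cannot separate altered barrier crossing from silencing, weaker expression or cell death. With delayed intracranial injection, both vectors may label mainly neurons. Finally, Ly6A-dependent entry does not carry over to primates.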